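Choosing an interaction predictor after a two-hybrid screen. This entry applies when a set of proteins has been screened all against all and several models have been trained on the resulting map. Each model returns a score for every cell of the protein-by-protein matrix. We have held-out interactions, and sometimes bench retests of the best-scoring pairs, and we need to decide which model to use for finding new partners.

1. Count self-pairs in each model's top K. Proteins can test positive with themselves tens of times more often than with others, so favoring this diagonal raises precision without finding partners.
2. Remove self-pairs and training pairs from all candidates, and self-interactions from held-out positives. Take a fresh top K and recompute precision. This measures partner finding.
3. Score self-pairs separately, because predicting homodimers is a different, easier task.
4. Split retests the same way, because real homodimers confirm.
5. Choose a model for partner finding only on its off-diagonal performance.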